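Grow mouse B cells with interleukin-4 alone, blot the vesicles they release for the marker CD81, and you may see an empty lane. Probe for CD9, and there they are. Nobody knows why the stimulus matters, but the pattern is general: a test for one variety can make a whole class seem absent.

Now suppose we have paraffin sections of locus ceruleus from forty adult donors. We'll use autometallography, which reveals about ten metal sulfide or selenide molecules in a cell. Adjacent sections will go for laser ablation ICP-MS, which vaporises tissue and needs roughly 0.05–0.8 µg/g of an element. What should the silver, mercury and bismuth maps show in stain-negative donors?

Again we're asking a selective test to speak for a total, and whatever it can't recognise will count as nothing. The stain is our CD81. It needs reactive inorganic deposits, whereas ablation counts the element in any compound. Predict blank maps, and you'll underestimate how many donors carry metal.

In this nucleus, expect half or more of the stain-negative cases to show a metal, usually silver. That's a rough figure from limited evidence, but chemical form probably matters more here than sensitivity. Tiny deposits can also stain without mapping, so run both methods on everyone and let neither screen for the other. Where both are positive, the map only nominates candidates. Before calling the grains silver, strip silver from an adjacent section with potassium cyanide, under cyanide safety procedures, and see whether staining disappears.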